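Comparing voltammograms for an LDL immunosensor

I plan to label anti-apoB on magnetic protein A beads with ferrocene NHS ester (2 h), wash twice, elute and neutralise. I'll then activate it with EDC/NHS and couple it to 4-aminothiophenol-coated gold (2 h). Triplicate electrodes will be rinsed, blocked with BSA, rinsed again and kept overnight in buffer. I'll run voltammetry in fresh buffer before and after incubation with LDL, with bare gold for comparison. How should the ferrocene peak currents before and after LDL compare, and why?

Your signal depends on how much ferrocene ends up at the surface. As a rough estimate, 1 to 2 pmol/cm² of antibody carrying several labels each gives around 10 pmol/cm² of ferrocene. On a 2 mm disc, that is 0.3 pmol, or 30 nC. Even if only part is electrically accessible, square wave voltammetry should detect it.

Could free ferrocene supply the current instead? It would take something approaching micromolar concentrations in the cell to compete. Two bead washes may leave some hydrolysed label, but you then rinse the electrodes twice, soak them overnight and measure in fresh buffer. Even releasing the entire estimated surface load into 1 mL would give only about 0.3 nM, thousands of times too little. Diffusing label is therefore not a credible source of the peak.

Label loss during incubation could also mimic binding, but the ferrocene is amide-linked and rests in its stable reduced form. Loosely held material has had all night to leave, so little more should go during a much shorter incubation.

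You should see a smaller ferrocene peak after LDL, at roughly the same potential, while bare gold shows no ferrocene peak. LDL is an insulating particle about 22 nm across, larger than the antibody capturing it. It restricts the motion of the labels and the counterion access needed for their oxidation, so less current flows. The decrease should grow with LDL concentration and level off as accessible sites fill.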